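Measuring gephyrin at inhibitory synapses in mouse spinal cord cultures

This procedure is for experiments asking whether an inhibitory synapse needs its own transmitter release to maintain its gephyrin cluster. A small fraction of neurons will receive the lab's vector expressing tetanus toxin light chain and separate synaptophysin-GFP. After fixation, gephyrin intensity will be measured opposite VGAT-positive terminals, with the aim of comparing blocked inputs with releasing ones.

Do not accept an input as releasing merely because it lacks GFP. In dissociated rat hippocampal cultures with this kind of vector, many terminals without intact VAMP2, the protein the toxin cleaves, have no detectable reporter. Whether mouse spinal cultures behave likewise is unknown. Silent terminals among the controls would reduce or conceal a gephyrin difference, so proceed as follows.

1. Give sister cultures a reporter-only virus in every experiment. This matters most, because it supplies controls that cannot contain toxin. It is a protective choice whose performance has not been compared directly with that of neighbor controls.

2. Match the ages at infection and imaging, and process both sets together. Maturation and staining both affect gephyrin intensity.

3. In both sets, measure clusters clearly contacted by a terminal positive for GFP and VGAT. Requiring GFP on both sides accounts for any viral preference among neuron types.

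4. Compare the two groups within each preparation, and repeat across preparations. Record that the synapses do not share a dendrite and that network activity may differ between cultures.

5. If the question requires same-dendrite controls, first stain both culture types for intact VAMP2 and bassoon, which marks terminals independently. Confirm that most toxin-free terminals stain for VAMP2 and that green toxin terminals do not. Otherwise, the stain cannot separate them.

6. Hide the VAMP2 channel and select GFP-negative inhibitory neighbors exactly as you would for gephyrin. This stops the answer from steering the selection.

7. Reveal the channel and compare the VAMP2-negative fractions across several preparations. The reporter-only fraction shows how often terminals fail to stain without toxin. A higher fraction in toxin cultures casts doubt on neighbors but does not identify the cause.

8. Use neighbors if the fractions agree closely and precisely, or if each neighbor takes up FM dye on stimulation, which demonstrates recycling directly. In all other cases, use the reporter-only sisters.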